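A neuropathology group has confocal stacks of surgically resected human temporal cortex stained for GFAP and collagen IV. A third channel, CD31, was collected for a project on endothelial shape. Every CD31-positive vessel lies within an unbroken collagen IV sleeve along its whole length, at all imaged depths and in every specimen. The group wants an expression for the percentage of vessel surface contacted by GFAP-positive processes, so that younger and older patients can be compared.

Begin with how a piece of vessel wall enters the data. It is counted only if it stains brightly enough to join the vessel mask, and only then is it tested for nearby GFAP.

Let the total vessel surface be S, and let the mask miss a fraction f. Write V for coverage of the visible surface and M for coverage of the missed surface. The covered area is (1 − f)SV + fSM. Dividing by S gives:

True coverage = (1 − f)V + fM.

The software reports V, so:

True coverage − reported coverage = f(M − V).

An error therefore requires both that some surface is missed and that its coverage differs from the rest. Both conditions can hold in perfusion-fixed adult rat brain, where heavily GFAP-wrapped segments often show little collagen IV staining, even after pepsin retrieval. There the result runs low, and the mask must come from an independent vessel label.

In these human specimens, collagen IV surrounds the whole length of every CD31-positive vessel, which includes the GFAP-rich stretches. Thus f is effectively zero, the error term vanishes, and the ordinary calculation applies.

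1. Segment collagen IV using the same rule for every specimen, and fill the lumens so that only the outer wall contributes surface.
2. Segment GFAP separately, with patient age concealed.
3. Measure the offset between the collagen surface and clearly apposed processes. Use it to choose one contact distance, d, for both groups.
4. For each patient, sum the total vessel surface, S, and the surface lying within d of GFAP, A.
5. Calculate coverage as 100 × A / S, and compare the groups using one value per patient.

The collagen IV mask supplies the right denominator here, and the result can be reported as GFAP-positive coverage without correction.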